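Someone imaging tumours would naturally assume that an enzyme-activated probe shines only once activated. Yet intact probe also glows. Left unwashed on tissue, it is scored as enzyme activity, so healthy regions look too bright and contrast suffers.

Likewise, protein emission excited at 295 nm is credited to tryptophan. Near pH 8, some proteins add overlapping light, probably from ionized tyrosines, making a buried tryptophan seem exposed. Each measurement includes an emitter presumed dark.

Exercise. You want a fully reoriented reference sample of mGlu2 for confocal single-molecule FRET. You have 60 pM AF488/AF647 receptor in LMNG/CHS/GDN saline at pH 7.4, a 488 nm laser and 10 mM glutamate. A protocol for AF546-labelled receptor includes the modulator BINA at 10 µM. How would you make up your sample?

Solution. An abundant additive is meeting a new excitation wavelength, and any light it emits will be credited to the label. BINA is the presumed dark component, like the intact probe or tyrosine. Its background could conceal bursts and, in the donor channel, make the reference FRET too low.

BINA does raise the background at 488 nm, probably through fluorescence. Separating signals afterwards, as imagers do, cannot restore undetected bursts, so reduce it to 1 µM. With saturating glutamate, this working dose leaves bursts distinguishable and reorientation complete. Record protein-free blanks with and without BINA, then subtract background rate multiplied by burst duration from each channel.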